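A treatment that changes how a signal is made can appear to change the process being measured. Yeast mating pheromone, for unknown reasons, can increase fluorescent protein per cell even from promoters that it does not regulate. An unresponsive gene then looks induced, until its mRNA is measured.

Inhibiting ACAT, which joins fatty acids to cholesterol, lets unused cholesterol collect nearby. After washout, cells incorporate labelled fatty acid unusually fast, overstating how much enzyme has recovered. Each treatment has shifted the assay's calibration, as the following worked case explores.

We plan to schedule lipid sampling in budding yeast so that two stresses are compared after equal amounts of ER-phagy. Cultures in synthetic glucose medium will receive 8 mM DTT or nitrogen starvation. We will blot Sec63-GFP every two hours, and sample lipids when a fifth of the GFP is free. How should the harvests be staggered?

A shared threshold assumes that both treatments turn events into signal equally well, and whichever does so less efficiently will seem to lag. Vacuolar cleavage is the vulnerable step here, as protein accumulation and substrate supply were above, but it is suppressed. At 8 mM, DTT blocks vacuolar protease activity in this yeast. Those cultures would probably reach the threshold late or never, appearing weaker even if they delivered more ER.

Set the schedule by imaging. Record the reporter with a vacuole lumen marker at matched times, divide background-corrected vacuolar fluorescence by whole-cell fluorescence, and subtract untreated values. Autophagosome counts, useful in fusion-defective fission yeast, would miss the ER whorls that DTT sends directly into these vacuoles. Harvest at comparable delivery, checking the chosen times by electron microscopy because the fluorescence ratio is unvalidated and sensitive to pH.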